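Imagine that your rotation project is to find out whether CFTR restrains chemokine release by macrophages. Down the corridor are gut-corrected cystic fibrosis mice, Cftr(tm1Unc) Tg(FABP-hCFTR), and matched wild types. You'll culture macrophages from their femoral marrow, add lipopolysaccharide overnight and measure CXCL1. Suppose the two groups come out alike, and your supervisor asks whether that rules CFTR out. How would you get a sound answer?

Test those macrophages for both species' CFTR, and try donors without the rescue transgene. You see, this strain's marrow-derived macrophages express the human gene intended for its gut. Matching responses can't rule CFTR out when both dishes contain it.

Mouse-specific primers miss this, so use shared primers for RT-PCR on DNase-treated RNA from both cultures, and sequence the products. Human sequence reveals expression, provided your control without reverse transcriptase stays clean.

Unrescued knockouts often die early with obstructed intestines, so make your next experiment a small one with their marrow.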